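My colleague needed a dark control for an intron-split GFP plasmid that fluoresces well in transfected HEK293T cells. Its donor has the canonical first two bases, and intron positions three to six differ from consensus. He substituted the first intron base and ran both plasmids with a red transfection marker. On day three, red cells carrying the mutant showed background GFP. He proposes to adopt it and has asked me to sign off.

Positions three to six already depart from consensus, so his substitution lands on a donor with an altered flank. Single donor mutants stay substantially fluorescent in transfected reporters when both flanks match consensus, probably because U1 can still pair well. That support is missing here. One donor change plus an altered flank is expected to be off, and the red marker shows that failed delivery does not explain the darkness. His reading is sound, and no further mutation is needed. He should adopt the control and keep the same gates across samples.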